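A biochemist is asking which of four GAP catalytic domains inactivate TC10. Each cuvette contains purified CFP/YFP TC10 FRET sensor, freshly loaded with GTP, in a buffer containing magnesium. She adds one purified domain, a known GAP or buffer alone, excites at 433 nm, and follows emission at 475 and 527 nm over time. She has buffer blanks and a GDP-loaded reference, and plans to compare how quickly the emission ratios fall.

Compare each domain's rate of decline with the buffer-only reaction, as planned. The justification follows from the source of the signal.

The GTP-bound sensor transfers more energy from CFP to YFP than the GDP-bound sensor. After blank subtraction, R = F527/F475 therefore falls as GTP is hydrolyzed. A GAP speeds hydrolysis, so it speeds that fall.

The largest possible decrease is R_start − R_GDP, which means the sensor must start high. In adherent cells, the cell sets that starting point, and trypsinization can push a wild-type TC10 sensor to baseline before measurement. The available decrease then approaches zero, which is why such GAP assays need attached cells.

Here the sensor is purified, and GTP loading sets its starting state. There are no cells to detach, so the cuvette is appropriate.

Plot (R − R_GDP)/(R_start − R_GDP) against time, taking R_start just before each addition. Confirm that the known GAP accelerates the decline, then compare initial slopes at equal domain concentrations in replicate reactions. A consistently steeper fall than with buffer indicates GAP activity.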